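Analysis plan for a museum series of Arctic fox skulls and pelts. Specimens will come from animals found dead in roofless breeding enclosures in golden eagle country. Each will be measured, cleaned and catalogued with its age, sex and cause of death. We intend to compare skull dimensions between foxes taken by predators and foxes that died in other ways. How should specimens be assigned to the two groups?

Assign groups before cleaning, because an intact skull does not exclude an eagle. Some captive Arctic foxes killed by golden eagles are punctured across the back of the neck and shoulders but not the skull, and some have feathers in the mouth, even when little else remains. Open every mouth and save any feathers for identification. Skin the neck and shoulders, and photograph punctures and surrounding trauma. Classify by wounds, tracks and camera images, since feathers alone only suggest where to look. Specimens that remain unresolved will be catalogued as undetermined and left out of the comparison.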